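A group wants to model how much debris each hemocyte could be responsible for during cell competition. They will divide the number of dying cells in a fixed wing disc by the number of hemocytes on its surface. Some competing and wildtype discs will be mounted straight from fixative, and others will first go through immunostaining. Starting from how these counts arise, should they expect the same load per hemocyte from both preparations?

Immunostaining adds washes, which shrink the denominator. If N hemocytes start and a fraction r remains, D dying cells give an apparent load of D/(Nr), inflated by 1/r. N varies widely. Three or four gentle washes make r small for wildtype discs but leave competing discs with more cells, while further washing depletes both. Expect inflated loads, especially in controls. Since labs get differing results, estimate r with a reporter after zero, four and ten washes. Then standardize fixation and washing, and present unwashed and washed loads separately, equating neither with recruitment in life.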